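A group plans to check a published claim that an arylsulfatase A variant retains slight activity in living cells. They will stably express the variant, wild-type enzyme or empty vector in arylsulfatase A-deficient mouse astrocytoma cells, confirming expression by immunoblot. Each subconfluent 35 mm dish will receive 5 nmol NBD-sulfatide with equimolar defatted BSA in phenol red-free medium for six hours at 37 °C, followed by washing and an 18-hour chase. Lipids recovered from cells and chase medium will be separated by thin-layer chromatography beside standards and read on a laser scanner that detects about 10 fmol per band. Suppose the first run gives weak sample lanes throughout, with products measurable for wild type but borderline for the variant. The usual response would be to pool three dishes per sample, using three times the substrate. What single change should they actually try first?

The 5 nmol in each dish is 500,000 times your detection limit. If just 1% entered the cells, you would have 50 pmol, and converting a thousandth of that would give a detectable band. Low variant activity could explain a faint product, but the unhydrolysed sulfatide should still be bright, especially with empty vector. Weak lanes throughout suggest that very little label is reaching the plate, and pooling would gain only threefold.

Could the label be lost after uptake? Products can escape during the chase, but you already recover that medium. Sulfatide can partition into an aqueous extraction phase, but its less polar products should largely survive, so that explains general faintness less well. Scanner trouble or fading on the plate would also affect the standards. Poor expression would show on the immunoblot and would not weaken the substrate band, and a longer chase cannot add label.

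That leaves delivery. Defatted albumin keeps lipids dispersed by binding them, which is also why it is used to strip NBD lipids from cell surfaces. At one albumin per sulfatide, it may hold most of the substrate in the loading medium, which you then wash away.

Could a carrier draw the lipid to the cells as well as keep it dispersed? Simply leaving albumin out would do neither. Sulfatide has a negatively charged sulfate, and cell surfaces are negative too. DNA faces a similar obstacle and is routinely delivered with cationic reagents, so one of those is a candidate.

The analogy cannot tell me whether a singly charged lipid will load better that way, or which reagent the cells will tolerate. Those are experimental findings, based on limited evidence, that I could not reach from your description. FuGENE HD delivers roughly three to four times as much NBD-sulfatide as albumin in cells of this kind, and other transfection reagents do not all perform as well. That offers about the gain of pooling without extra substrate, although I would not assume it for other lipids or cell types.

They should first change the carrier. For each dish, dissolve the same 5 nmol in 1.5 µL of methanol, mix it with 1.5 µL of FuGENE HD and add it to the medium, keeping the six-hour load and 18-hour chase and still analysing the chase medium. A parallel empty-vector dish loaded with BSA will show whether cell-associated sulfatide has risen.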